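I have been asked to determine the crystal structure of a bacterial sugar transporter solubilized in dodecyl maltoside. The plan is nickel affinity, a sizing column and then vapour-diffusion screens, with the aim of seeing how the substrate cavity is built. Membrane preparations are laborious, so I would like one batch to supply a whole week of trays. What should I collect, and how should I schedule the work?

My instinct is to take the tallest peak and draw on it from the fridge. But there is a His-tagged bacterial protein whose crystals are reported to come only from its initially minor dimer. Storage at 4 °C is said to enlarge that peak while eroding the protein's ability to crystallize. My transporter may behave differently, but peak height cannot tell me which species will form crystals.

I will therefore pool each resolved peak outside the void separately, concentrate it and set its screens that day. Bound detergent inflates apparent size, so I will label pools by elution volume for now. Leftovers go into liquid nitrogen, and a thawed aliquot must crystallize before I count on them.

If a scarce species gives a reproducible hit and I want more, I can hold a little of the same batch at 4 °C for three days, separate it and immediately set drops matching my fresh replicates in condition and concentration. Only equally good crystals would justify ageing more. I am booking the column and the robot for the same day.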